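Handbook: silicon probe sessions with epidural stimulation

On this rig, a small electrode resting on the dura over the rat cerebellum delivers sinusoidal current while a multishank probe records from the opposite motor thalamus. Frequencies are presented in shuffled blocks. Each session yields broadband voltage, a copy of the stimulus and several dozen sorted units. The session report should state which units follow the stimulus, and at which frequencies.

1. Subtract a moving cycle-averaged artifact template before sorting. A notch at the stimulus frequency leaves harmonics that can imitate locking.
2. Draw a phase histogram for each unit at each frequency. Purkinje cells on opposing walls of a fold are probably excited on opposite half-cycles, so downstream units often fire at two phases about 180° apart.
3. **Always calculate two scores from the N spike phases θ:** PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. The first is the ordinary phase-locking value, in which equal opposite peaks cancel however sharp they are. Doubling the angles brings those peaks together.
4. Decide responsiveness from the larger score, so that either shape can qualify. For independent spikes, chance exceeds 2.3/√N about 1% of the time, and 4.2/√N is conservative. Allow for the number of frequencies tested.
5. Recalculate with false cycle lengths unrelated to the stimulus or its harmonics, because bursts can raise the chance level.
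6. Mark significant responses as bimodal only when PLV2 exceeds PLV1, since one narrow peak raises both.
7. Compare waveforms across phases, because losing spikes at both current extremes can also create two peaks.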